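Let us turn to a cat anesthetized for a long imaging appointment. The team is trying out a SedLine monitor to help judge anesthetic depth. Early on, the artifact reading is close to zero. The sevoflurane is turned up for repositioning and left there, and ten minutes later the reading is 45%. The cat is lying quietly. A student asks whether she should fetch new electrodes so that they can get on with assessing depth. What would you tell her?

Tell her to look first at three things: the raw trace, the suppression ratio and the muscle activity. In dogs, this monitor sometimes calls a heavily suppressed EEG artifact, even when nothing moves. If that is happening here, changing electrodes wastes time while the cat stays too deep.

A nearly flat line, quiet muscles and acceptable impedance suggest suppression, so check the dose and blood pressure now. Plenty of muscle activity suggests movement. Poor impedance would be her reason to fetch electrodes. And keep those minutes in the record, or you may understate how deep the cat was.

Would a low artifact reading have reassured us? It should not, because a heavily suppressed brain can produce that too. In dogs at peak suppression, average artifact tends to run well above the awake level with sevoflurane, yet below it with isoflurane and propofol. We don't know why.

The canine evidence is slim, and cats may behave differently. So test the idea. Leave the electrodes alone as anesthesia is lightened, and watch whether artifact falls when continuous waves return.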